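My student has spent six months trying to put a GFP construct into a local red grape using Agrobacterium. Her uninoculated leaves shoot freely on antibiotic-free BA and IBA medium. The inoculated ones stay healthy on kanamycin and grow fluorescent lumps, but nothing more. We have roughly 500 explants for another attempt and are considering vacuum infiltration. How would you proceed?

Her gene transfer already works, so change the auxin first. Hormones that suit uninoculated leaves can fail in infected cells under selection, even with more IBA. Put 150 explants each on 0.3, 0.4 and 0.5 mg/L IAA, all with 2.5 mg/L BA, and the remainder on her existing recipe. Inoculate and select them all, using the assigned medium from preculture until shoots develop. Compare independent fluorescent shoots per inoculated explant. Support for these exact doses is slim, so widen the BA and IAA ranges if none responds.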